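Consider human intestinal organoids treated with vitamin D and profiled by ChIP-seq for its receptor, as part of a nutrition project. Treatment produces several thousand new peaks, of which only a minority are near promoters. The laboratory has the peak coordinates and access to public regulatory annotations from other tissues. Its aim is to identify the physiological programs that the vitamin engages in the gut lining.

A peak records where a protein bound, so its target must be inferred from how that site works.

Promoter binding usually acts locally. Hence, assign peaks within 5 kb of a start site to the nearest gene.

Distal binding often occurs at enhancers, which tend to be accessible and transcribed. Hence, pool DNase hypersensitive sites and CAGE-defined enhancers across cell types, and subtract the promoter windows. The evidence belongs to those intervals, so preserve their edges. Stretching them to 1 kb passes their targets to unsupported flanking DNA and tends to worsen results.

Enhancers contact their targets and vary in activity with them, sometimes bypassing closer genes. Hence, take the union of direct ChIA-PET contacts, CAGE expression correlations and DNase signal correlations, allowing multiple targets. Merely sharing a CTCF loop adds little, and pooled links generally make new loop experiments unnecessary.

The decisive step follows from how links get recorded. A link appears only if someone assayed suitable cells and detected it. If a fraction c of a pathway's n distal peaks have links, filtering leaves only cn peaks and weakens the test. For the other (1 − c)n, the nearest gene remains a far better guess than chance. Hence, assign all of them to the nearest start site, completing coverage of the genome.

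Genes now own unequal amounts of DNA and collect chance peaks unequally. Hence, use a length-adjusted test such as Poly-Enrich.

To check the map, take the receptor's GO biological process terms containing 15–2,000 genes as positives. Draw equally many size-matched negatives, excluding close relatives. At FDR < 0.05, count true positives, false positives and false negatives, and average F1 = 2TP/(2TP + FP + FN) over ten draws. Repeat for other factors, compare against nearest-gene assignment with paired Wilcoxon tests on identical peak sets, and confirm on held-out factors. These annotations only approximate regulation and the score rewards coverage, so success does not validate individual links.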